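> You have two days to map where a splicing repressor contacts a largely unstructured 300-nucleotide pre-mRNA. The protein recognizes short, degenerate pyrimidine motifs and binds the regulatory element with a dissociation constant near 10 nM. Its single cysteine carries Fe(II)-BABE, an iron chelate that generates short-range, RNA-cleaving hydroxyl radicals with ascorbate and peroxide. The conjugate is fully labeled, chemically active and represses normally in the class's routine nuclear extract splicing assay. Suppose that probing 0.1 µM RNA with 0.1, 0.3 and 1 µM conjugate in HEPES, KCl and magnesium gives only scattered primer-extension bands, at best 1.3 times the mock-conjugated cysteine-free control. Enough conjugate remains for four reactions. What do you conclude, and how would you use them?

Too little binding is the first explanation to consider, but the RNA and protein are both at least ten times above the dissociation constant, and a tenfold titration did not help. More conjugate is unlikely to rescue this. Failed labeling, dead chelate and damaged protein also conflict with your checks.

The cysteine might point away from the RNA. That remains possible, although a flexible 300-nucleotide chain should sometimes pass within reach, and moving the label would probably take more than two days. HEPES scavenges radicals, but cleavage right beside a tethered source is relatively resistant to scavenging, so buffer alone is a weak explanation.

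A strong band also requires the iron to sit beside the same nucleotides on most molecules. A protein that reads short, degenerate pyrimidine motifs has many sites and overlapping registers available on naked, unstructured RNA. It could be fully bound and cutting well, yet spread its cuts too thinly to see. Adding protein would just populate more sites.

Where is there evidence that it occupies a functional position? It represses in nuclear extract, where other proteins cover competing sequences and partners may hold it in one register. The purified reaction may therefore have removed what positions it. Extract brings background and some risk of quenching, but primer extension reads only your RNA, and only your repressor carries the tethered iron.

I conclude that the present bands map nothing and do not show a lack of contact. Distributed binding is my leading explanation, held with moderate confidence.

Use the four reactions in nuclear extract under the splicing conditions, as duplicates at the lowest conjugate concentration that represses well and at a modestly higher one. Let complexes assemble, add ascorbate and peroxide briefly, then recover the RNA for primer extension. Run matched cysteine-free mock reactions in extract, which cost no conjugate. Because standard extracts are stored in glycerol, a radical scavenger, dialyze yours into glycerol-free buffer first. Reproducible clusters above the mock would locate RNA near the labeled cysteine under repressing conditions.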